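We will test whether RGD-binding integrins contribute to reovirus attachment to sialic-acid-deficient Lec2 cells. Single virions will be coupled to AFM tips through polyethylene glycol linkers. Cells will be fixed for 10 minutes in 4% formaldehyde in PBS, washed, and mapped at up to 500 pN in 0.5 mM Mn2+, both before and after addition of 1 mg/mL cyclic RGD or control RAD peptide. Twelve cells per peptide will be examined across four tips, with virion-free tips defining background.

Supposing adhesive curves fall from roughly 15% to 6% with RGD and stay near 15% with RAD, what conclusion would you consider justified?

Let's start with fixation, because formaldehyde could modify integrins or limit their activation by manganese. We fix before either map, though, and ten minutes of chemistry followed by washing leaves little to progress during measurement. To mimic blocking, it would have to remove 60% of binding between maps in RGD samples alone. The steady 15% with RAD argues against that, and equally against tip wear.

Next we check amounts. At roughly 600 g/mol, 1 mg/mL peptide is about 1.7 mM, far above the nanomolar to micromolar affinities expected for RGD-binding integrins, and the cells cannot deplete it. It also exceeds our 0.5 mM manganese, so could it sequester the metal? We would need to lose most of the free ion, but a lone aspartate binds it weakly, and RAD carries the same group. Occupying the integrin pocket is much the likelier explanation.

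We can conclude that RGD-binding integrins contribute to reovirus attachment on these fixed, manganese-treated Lec2 cells. The drop of nine percentage points makes about 60% of adhesive events RGD-sensitive, and we compare the remaining 6% with virion-free tips before assigning it to another receptor. We have not identified the particular integrin or measured its contribution on living cells.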